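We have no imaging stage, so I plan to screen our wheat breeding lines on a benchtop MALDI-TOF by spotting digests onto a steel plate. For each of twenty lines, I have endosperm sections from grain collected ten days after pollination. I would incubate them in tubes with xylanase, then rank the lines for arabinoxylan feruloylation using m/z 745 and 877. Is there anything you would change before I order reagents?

Order an acetylxylan esterase as well, and include it in every tube. Endosperm this young has heavily acetylated arabinoxylan. With only xylanase, abundant acetylated oligomers appear at 743 and 875, and their M+2 isotopes bury the scarce feruloylated ions. A benchtop TOF cannot separate them in a spot any more than in an image, so your ranking might largely reflect acetate.

CE6 is a reasonable enzyme family to try, provided your preparation preserves a feruloylated standard. Base treatment would remove the ferulate you want to measure.

Desalt the enzymes into water and try 5 U/mL GH11 xylanase for three hours at 40 °C. These conditions are borrowed from on-tissue digestion, so pilot them in tubes. Titrate the esterase until the 42 Da series disappears, keeping a xylanase-only digest for comparison.

Spot with a constant amount of xyloglucan heptasaccharide and equimolar DHB and dimethylaniline. Require loss of 743 and 875 with survival of 745 and 877, then rank lines on the relative ratio of feruloylated to nonferuloylated signal.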